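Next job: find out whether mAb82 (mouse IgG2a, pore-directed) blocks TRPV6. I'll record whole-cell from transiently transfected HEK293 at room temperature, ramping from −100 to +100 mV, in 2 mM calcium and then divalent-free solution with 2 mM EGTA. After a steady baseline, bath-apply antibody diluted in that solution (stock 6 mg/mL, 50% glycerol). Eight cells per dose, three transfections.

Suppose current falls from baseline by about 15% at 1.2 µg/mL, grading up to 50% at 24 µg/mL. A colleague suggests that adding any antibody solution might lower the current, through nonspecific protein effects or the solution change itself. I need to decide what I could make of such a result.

Your colleague's suggestion is easiest to judge from what actually reaches the bath. Your doses are about 8 to 160 nM IgG, a reasonable range for specific binding but very little protein in bulk terms. An irrelevant IgG would not normally halve a channel current at those levels. The antibody is also diluted in the solution already bathing the cell, so the exchange itself should be the same at every dose and would not produce a graded effect.

The vehicle does rise with dose. Your dilutions are 1:5,000 to 1:250, giving 0.01% to 0.2% glycerol, or roughly 1.4 to 27 mM. The top dose adds about 9% to the osmolarity and could have a small effect, but glycerol is fairly permeant, and a 50% loss is unlikely. A 15% loss from 1.4 mM is less likely still. Monovalent TRPV6 current is very sensitive to calcium, but 2 mM EGTA will readily absorb traces from the stock.

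Rundown is the other candidate, since TRPV6 activity can fade during whole-cell recording. Divalent-free solution removes most calcium-dependent inactivation, however, and you are starting from a steady baseline. With separate cells at each dose and matched exposure times, rundown would not track concentration. It would only become a serious confound if you applied ascending doses over long recordings.

I would read that result as concentration-dependent inhibition of TRPV6 current by mAb82, reaching about half at 24 µg/mL. An IgG2a isotype control at 24 µg/mL in 0.2% glycerol, on the same schedule, would answer your colleague directly, and I would expect it to change little. Report the effect as partial inhibition of monovalent current, without treating 24 µg/mL as the half-maximal concentration unless you establish the plateau. These recordings would not by themselves distinguish physical plugging of the pore from an effect on gating.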